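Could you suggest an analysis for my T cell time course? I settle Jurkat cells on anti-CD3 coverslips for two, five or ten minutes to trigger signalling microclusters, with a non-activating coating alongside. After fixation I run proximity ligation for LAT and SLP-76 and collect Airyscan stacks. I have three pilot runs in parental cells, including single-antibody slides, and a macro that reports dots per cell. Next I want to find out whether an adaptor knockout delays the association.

Use those pilots to decide what to measure before you open any knockout images. Your stimulus packs proteins into clusters, so dots might get bigger without getting more numerous. One untested explanation is that neighbouring amplification products merge. Your macro could therefore draw a flat time course through a real response.

Even for the clustering pair STIM1 and Orai1, labs disagree about whether counts rise, and nobody has established why. You need to check how your own pair behaves.

Start by confirming that the stacks are unsaturated and that the smallest dots span several pixels. Use identical reconstruction settings and always take the contact plane, since projections can join unrelated dots. Samples you compare must be processed together and amplified for equally long.

Draw cell boundaries from an independent channel and subtract background. Derive a single threshold for each run from the single-antibody slides, making sure it keeps the dots in resting cells.

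In Fiji, apply Analyze Particles to each cell, excluding specks of noise by minimum size. Leave watershed off, circularity unrestricted and maximum size generous, so large dots stay intact. Record number, integrated intensity and total positive area. Divide area by number for mean dot area in µm², leaving it blank where there are no dots.

Now see which measure most consistently distinguishes activated from resting parental cells across the pilots, and commit to it. If that is number, keep counting.

For the main experiment, calculate activated minus resting at each time within each line, and compare those changes across independent runs. Repeat with slightly higher and lower thresholds, check that area and intensity tell the same story, and see whether any delay also appears in a functional response such as calcium flux. Report area as relative proximity, without converting it into complexes.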